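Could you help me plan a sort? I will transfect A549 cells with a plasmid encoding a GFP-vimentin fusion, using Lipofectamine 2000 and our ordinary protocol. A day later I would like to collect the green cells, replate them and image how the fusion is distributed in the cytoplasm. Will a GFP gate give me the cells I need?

Your fluorescence comes from the very protein you are studying, encoded on the only plasmid in the transfection. A lone marker becomes unreliable when it must vouch for several plasmids: after routine lipofection of A549 cells with three, only about half of expressing cells show them all. You have no second plasmid to account for, so additional colors or a co-expression pilot would add nothing. Use mock-transfected cells to establish background, exclude dead cells and doublets, and sort the GFP-positive population for imaging as you planned.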